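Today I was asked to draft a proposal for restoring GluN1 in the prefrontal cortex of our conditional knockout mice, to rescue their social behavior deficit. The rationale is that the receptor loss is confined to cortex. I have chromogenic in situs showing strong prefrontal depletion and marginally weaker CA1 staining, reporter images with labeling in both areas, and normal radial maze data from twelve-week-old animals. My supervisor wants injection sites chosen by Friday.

Slides like these can come from a patchwork of deleted and intact neurons, with the intact ones supplying enough nonlinear stain to keep CA1 dark and enough function to solve the maze. Perhaps half of CA1 could lack NMDA currents. That figure is weakly supported, but any large loss would undermine our rationale and make a failed prefrontal rescue hard to interpret.

So I need cell counts before fixing sites. The reporter won't supply them, because it lights up after one recombination and knockout takes two. I'll sample CA1 and both superficial and deep prefrontal layers in several twelve-week-old mutants and floxed controls.

I'll record spontaneous currents around −77 mV, with magnesium omitted, GABA receptors blocked and 15 µM glycine present. Slow events resisting 20 µM NBQX but abolished by 50 µM D-AP5 mean positive. Clear, solely fast events erased by NBQX mean negative. Controls should essentially all be positive. Each negative fraction gets an animal count and an exact binomial interval, with allowance for clustering.

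Friday's draft will list the sites as provisional and add a hippocampal arm if CA1 loss proves substantial.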